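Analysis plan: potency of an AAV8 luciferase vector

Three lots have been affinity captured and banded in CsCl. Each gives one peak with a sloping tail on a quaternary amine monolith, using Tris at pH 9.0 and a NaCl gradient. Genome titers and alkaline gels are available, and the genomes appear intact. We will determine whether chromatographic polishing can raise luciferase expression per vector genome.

The primary comparison will use fractions collected with 10 mM MgCl₂ in both running buffers. Without magnesium, full capsids that expose the negatively charged VP1-unique region (VP1u) largely overlap ordinary ones, so trimming the existing tail would separate them poorly. CsCl retains both kinds.

Buffer A will contain 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Buffer B will also contain 1 M NaCl. We will dilute each lot in magnesium-free A, equilibrate and wash with complete A, and elute linearly to 250 mM NaCl. The main and late peaks will be collected separately and neutralized immediately.

Each fraction must retain its elution conductivity on reinjection. Intact particles will be probed with a VP1u antibody, alongside a positive control heated at 60°C for 15 minutes.

Expression from the feed and both fractions will be compared at several matched genome doses. We expect only a modest gain from excluding the late peak, and evidence for its lower potency is still thin.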